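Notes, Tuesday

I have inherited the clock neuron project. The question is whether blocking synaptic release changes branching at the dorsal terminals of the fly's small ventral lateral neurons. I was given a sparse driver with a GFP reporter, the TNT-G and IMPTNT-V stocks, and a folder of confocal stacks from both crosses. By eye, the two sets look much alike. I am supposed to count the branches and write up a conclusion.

A quick verdict of "no effect" would confuse two possibilities: that neither construct changed these terminals, and that both did. IMPTNT-V is called inactive, but it can nudge branching and might still have some activity. Nothing in this folder shows me an arbor without toxin protein.

So I need flies with just the driver and GFP, in the same background, raised beside fresh crosses of both toxin lines. I'll keep terminal counts separate from any dendritic ones and check that labeling is comparably bright. Calling the reporter-only mean R, the inactivated mean I and the active mean T, I'll put confidence intervals on T − R, I − R and T − I.

I'll read I − R first. Only if its interval rules out a shift I'd care about can I trust the original comparison. If both lines have moved equally, I still won't know whether residual activity or something nonspecific moved them.

The control may prove fine, since the evidence against it comes from a single, different cell type. But any effect here looks subtle, so I'll start collecting virgins tomorrow.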